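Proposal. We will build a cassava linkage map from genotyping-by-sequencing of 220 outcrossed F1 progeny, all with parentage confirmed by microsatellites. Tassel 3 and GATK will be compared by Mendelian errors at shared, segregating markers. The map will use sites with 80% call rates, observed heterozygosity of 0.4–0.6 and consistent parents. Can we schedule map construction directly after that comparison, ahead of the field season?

Review. Stray pollen is the usual threat to such a timetable, but your parentage tests dispose of it.

I paused over judging a detector only where there is something to detect. Infrequent mistakes across a huge background can swell a list of discoveries without affecting that score. Tassel 3 does this by calling false heterozygotes at monomorphic sites. Even at genotype quality ≥99, it can report roughly thirty times the spurious SNPs of GATK at ≥20, so comparing complete outputs requires counting errors in every Mendelian class.

To damage your map, however, those sites must get into it. They typically show only a few heterozygous plants, whereas you require about half the family and parents that agree. That removes most spurious SNPs from either caller, leaving the kind of marker your comparison examines. Keep the schedule, and start mapping once you have chosen the caller.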